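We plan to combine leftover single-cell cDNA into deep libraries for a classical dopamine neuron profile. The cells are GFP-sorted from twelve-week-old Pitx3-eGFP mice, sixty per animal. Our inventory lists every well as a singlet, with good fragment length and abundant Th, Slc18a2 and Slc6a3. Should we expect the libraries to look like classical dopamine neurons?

Best answer: Pooling cells collected on one reporter raises the question of what else lights up, because the average absorbs every cell type sharing the label. Pitx3-eGFP also marks neurons low in Slc6a3, roughly half of which aren't dopaminergic. Though only about a tenth of labelled cells in tissue, they can exceed half of an adult sort, weakening dopamine transcripts and adding glutamate and GABA markers.

That requires such cells to enter the pool, however. Each of your wells holds one cell with the synthetic enzyme, the vesicular transporter and plenty of Slc6a3, so its identity is established independently of GFP.

Combine equal amounts of cDNA within each animal and sequence as usual. Expect a classical dopamine profile, with all three genes strongly represented.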